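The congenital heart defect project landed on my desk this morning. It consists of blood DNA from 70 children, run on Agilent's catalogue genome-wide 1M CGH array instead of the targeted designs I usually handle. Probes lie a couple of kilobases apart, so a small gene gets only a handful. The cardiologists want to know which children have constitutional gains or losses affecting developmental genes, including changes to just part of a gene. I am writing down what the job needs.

The main thing is to call generously and then judge each call by its individual probes. I will demand that a third or more reach a log2 ratio of −0.8 in a deletion or +0.5 in a duplication, with a minimum of two when there are three. Those values sit close to the −1 and +0.58 expected from one copy lost or gained.

With a million probes, it will be tempting to shorten the list by taking ADM-2 up to 8. But its score is approximately the absolute mean shift times the square root of the probe count, divided by noise, on this design as on any other. A broad ripple can therefore beat a real deletion of a few kilobases, and I might sacrifice half the true calls for little extra precision.

In working order, I start with array quality. I want derivative log ratio spreads no higher than 0.2, and anything from 0.3 up gets rehybridized. I then run threshold 6, with GC correction and centralization on and Fuzzy Zero off, and collect everything with at least two probes and an absolute mean exceeding 0.3. That list goes through my probe test.

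Next I read each child's profile, including genes of interest where nothing was flagged, since the software can overlook real events. I mark candidates likely, possible or unlikely by comparison with the flanks and background scatter, and get a second reader's opinion. Reportable findings need an independent assay, and I should be especially wary near centromeres.

I cannot assume that cutoffs from limited work on targeted arrays transfer exactly. Before committing, I will see how many verified and disproved calls survive each setting, making sure small known variants are included, and soften the cutoffs if real ones look compressed. Some duplicate runs will show how much we miss. Suspected mosaics need a separate analysis, as tumours would, because these filters reject their weak shifts.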